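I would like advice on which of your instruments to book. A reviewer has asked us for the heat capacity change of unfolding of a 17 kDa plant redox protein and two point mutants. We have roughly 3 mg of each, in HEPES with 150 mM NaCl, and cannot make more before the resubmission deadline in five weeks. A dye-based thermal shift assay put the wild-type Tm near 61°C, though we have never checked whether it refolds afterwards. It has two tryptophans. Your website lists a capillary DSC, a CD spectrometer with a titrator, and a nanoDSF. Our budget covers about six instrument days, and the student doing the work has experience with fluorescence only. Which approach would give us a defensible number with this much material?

I would book one day on the nanoDSF and four on the capillary DSC, keeping one in reserve. Measure the unfolding enthalpy at several pH values and take ΔCp from the slope of enthalpy against Tm. This is more defensible than the baseline step in a single scan, but it requires reversible unfolding, so test that first.

- On the nanoDSF, screen all three proteins from about pH 3 to 8, using under 0.3 mg each. Heat just past the transition, cool and reheat. Look for at least 85 to 90% recovery and five conditions spanning 15 to 20°C in Tm.
- Dialyse into the chosen buffers with 150 mM NaCl, saving the dialysate as the reference. Glycine, acetate and phosphate cover this range and drift less with temperature than HEPES.
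- For DSC, allow about 400 µL at 0.75 mg/mL and scan at 1°C per minute, with buffer baselines and rescans. Five conditions and two repeats use 2.1 mg per protein. Run one repeat at a different rate to check that Tm holds.
- Measure concentration after dialysis and spinning, since any error passes straight into the enthalpy.

Keep the redox state uniform, as mixed states can broaden or split the transition. If you need reduced cysteines, use 0.5 to 1 mM TCEP, because DTT disturbs DSC baselines. Loss of a bound metal or cofactor often makes unfolding irreversible.

If refolding is poor or pH barely moves Tm, spend the remaining days on the CD with the titrator. Urea unfolding is often reversible when heating is not. Once that is confirmed, run titrations at five or six temperatures from 5 to 45°C, allowing about 0.3 mg each, and fit to the Gibbs-Helmholtz equation. Apparent ΔG can plateau in the cold and bias ΔCp low, so if fully equilibrated cold points lie above a fit to the warmer ones, beyond measurement and extrapolation error, exclude them and report the cutoff. If neither route is reversible, report apparent Tm values and explain why.

Expect 10 to 20% uncertainty in ΔCp, so the mutants may well be indistinguishable from wild type. Have your student practise on lysozyme before loading your samples.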